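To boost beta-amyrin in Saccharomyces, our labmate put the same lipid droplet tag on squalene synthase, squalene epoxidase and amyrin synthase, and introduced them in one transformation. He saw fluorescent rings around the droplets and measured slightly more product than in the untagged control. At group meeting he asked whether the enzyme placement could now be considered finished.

It is too early, because beating the untagged control doesn't show that three anchors beat one. Droplet surface seems to be limited, and extra fusions may push off the most useful enzyme. He should anchor each separately, beginning with the two later enzymes, whose substrates are very hydrophobic, and compare inward with cytosol-facing versions where feasible. Only individual successes should then be combined. Findings elsewhere conflict, and the triple may hold up, so he should culture it alongside the top single fusion and keep whichever makes more.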